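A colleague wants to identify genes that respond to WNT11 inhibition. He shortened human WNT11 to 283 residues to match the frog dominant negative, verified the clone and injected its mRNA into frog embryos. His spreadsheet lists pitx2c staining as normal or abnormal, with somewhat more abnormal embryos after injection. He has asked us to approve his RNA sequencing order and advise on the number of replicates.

Settle the reagent before ordering, because weak inhibition could leave responsive genes undetected. Matching the frog endpoint preserves a cysteine without guaranteeing potency. Ending 12 residues sooner improves human WNT11, although it weakens frog Wnt11b. Compare tail-free stops at 271, 283 and a neighbor, since 271 is no proven optimum. Inject siblings dorsally at equal doses alongside full-length and frog inhibitor controls. Blot a shared epitope and normalize to loading. Choose good accumulation with increased absent pitx2c, counting bilateral staining separately because it suggests overactivation. Then plan replication from a pilot with that construct.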